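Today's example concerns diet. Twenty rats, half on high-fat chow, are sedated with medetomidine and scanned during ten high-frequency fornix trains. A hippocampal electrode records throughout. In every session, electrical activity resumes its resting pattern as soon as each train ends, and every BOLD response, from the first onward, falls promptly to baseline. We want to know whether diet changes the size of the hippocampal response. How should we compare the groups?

With this stimulation, you should ask whether a group average would blend two kinds of session. That happens when the first train provokes afterdischarges in some rats, often about half. Their first hippocampal BOLD response stays high, and their late responses are larger, so we would classify the sessions and compare diets within a class.

Now look at what we were told. No electrical discharge outlasts a train, and every first response recovers promptly. Mixing shifts a group difference by (p1 − p2) × D, the difference in afterdischarge fractions times the amplitude gap between states. Here both fractions are zero. Dividing these rats into faster and slower halves would only create arbitrary subgroups.

So we proceed in the usual way. Take the 12 seconds before each train as baseline and compute 100 × (signal / baseline − 1). Average the stable trains to get one amplitude per rat. Compare the diets with a two-sample t-test using all twenty animals, and give the difference with its confidence interval. Then do the same for time to peak.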